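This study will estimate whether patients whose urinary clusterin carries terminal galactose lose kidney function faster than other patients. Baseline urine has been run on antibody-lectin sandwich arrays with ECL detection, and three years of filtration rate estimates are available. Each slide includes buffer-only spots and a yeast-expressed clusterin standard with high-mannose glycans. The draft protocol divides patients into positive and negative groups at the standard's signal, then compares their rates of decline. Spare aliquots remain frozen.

Group assignment will be validated before outcomes are examined. The yeast standard will not define the boundary, because high-mannose yeast glycoprotein can bind ECL, as well as GSL-1 and EEL, and its ECL signal can exceed that of galactosylated protein. True positives would then enter the negative group and distort the comparison of decline.

1. We will rerun aliquots after β1-4-galactosidase or mock digestion, verifying galactose removal by mass spectrometry.
2. We will confirm matched capture with an antibody probe and use inputs where signal still rises.
3. The cutoff will be the mean plus three standard deviations of replicate digested wells. Controls well above buffer will be investigated first.
4. Positive status will require both exceeding the cutoff and losing signal on digestion.
5. Every sample will be probed with microvirin. Reactive samples will remain ambiguous until digestion or mass spectrometry resolves them.

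Rates of decline will then be compared. Because laboratories report mixed findings on yeast protein binding, the analyst must check our standard against the digested wells and report its behavior.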